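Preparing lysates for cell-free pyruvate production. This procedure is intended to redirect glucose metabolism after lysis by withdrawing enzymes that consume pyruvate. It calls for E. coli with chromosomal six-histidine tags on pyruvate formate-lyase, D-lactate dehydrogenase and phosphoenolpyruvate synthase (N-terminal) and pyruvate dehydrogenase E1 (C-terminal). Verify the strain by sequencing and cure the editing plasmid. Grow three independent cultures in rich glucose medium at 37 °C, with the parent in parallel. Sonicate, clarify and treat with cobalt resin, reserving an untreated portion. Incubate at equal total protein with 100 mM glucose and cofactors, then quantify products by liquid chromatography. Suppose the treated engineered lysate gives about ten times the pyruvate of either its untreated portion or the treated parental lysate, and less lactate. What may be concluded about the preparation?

The preparation works as intended. Cobalt treatment withdraws tagged pyruvate-consuming activity from the engineered lysate and redirects glucose metabolism after lysis, giving about tenfold more pyruvate under these reaction conditions.

The two comparisons establish this together. A histidine tag can alter an enzyme's expression, stability or activity, so the engineered strain might have begun with weakened pyruvate consumption. For that to explain the result, however, pyruvate would also have to accumulate in the untreated portion, which comes from the same cultures and carries the same four tags. It gives only a tenth as much, about the same as the treated parent. Any effect of the tags on growth or lysate composition is shared by both portions and cannot by itself produce the difference between them.

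The treated parental lysate accounts for the resin. It undergoes the same handling, incidental binding of native proteins and exposure to any leached cobalt, yet its pyruvate remains low. Equal total protein rules out a simple difference in lysate concentration. High pyruvate thus requires both the tags and the resin, as expected for affinity removal of the targeted enzymes.

The fall in lactate agrees with this reading. D-lactate dehydrogenase reduces pyruvate to lactate, so its withdrawal should lower the product while raising the substrate. A general failure of glycolysis could also lower lactate, but would not give ten times the pyruvate.

The result applies to the tagged set as a whole, and does not require that all four enzymes were removed completely or contributed equally. Pyruvate formate-lyase, for example, is oxygen-sensitive and may contribute little in a lysate handled in air. Use the resin-treated engineered lysate for production, and report pyruvate and lactate concentrations, pyruvate yield per glucose consumed and the spread across the three cultures.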